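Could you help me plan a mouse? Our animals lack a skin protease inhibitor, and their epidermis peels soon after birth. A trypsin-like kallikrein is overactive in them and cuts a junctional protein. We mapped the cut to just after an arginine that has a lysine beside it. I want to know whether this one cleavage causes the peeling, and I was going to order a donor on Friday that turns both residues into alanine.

Order a donor that changes just the arginine preceding the cut (P1), to glutamine. Keep the lysine unless substantial cutting persists in skin. Removing it too may buy little protection and can disable the protein, causing the very peeling you hope to prevent. Normal levels, localization and dimerization would not rule that out. Before crossing, compare homozygotes with wild types and both knockouts for survival, histology and water loss. Resembling the kallikrein knockout suggests that normal cleavage is needed, while resembling the substrate knockout disqualifies the line. This advice rests on one protein, so run that comparison.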